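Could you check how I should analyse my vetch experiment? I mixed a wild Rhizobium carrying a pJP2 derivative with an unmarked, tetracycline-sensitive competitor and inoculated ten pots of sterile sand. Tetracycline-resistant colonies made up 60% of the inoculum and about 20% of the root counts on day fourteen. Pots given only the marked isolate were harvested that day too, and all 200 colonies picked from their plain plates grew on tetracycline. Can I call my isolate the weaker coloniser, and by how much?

Quoting the final ratio of 20 to 80 as a fourfold disadvantage would understate the difference, because your isolate started in the majority. You need the ordinary competitive index, which allows for the starting mixture.

A decline like this can mislead when a wild isolate sheds its plasmid on roots, as some do even with pJP2, since its sensitive cells get counted as competitors. However, your isolate grew alone on plants for the same period, was recovered without selection, and was resistant in every colony tested. Retention is therefore close to 100% where it matters, and you can use your counts as they are.

1. Convert the colony counts to colony-forming units per sample, allowing for dilution and plated volume.
2. Divide the resistant count by the total in the inoculum to get p₀, which is 0.60. Do the same for each pot to get p. The competitor's share is 1−p.
3. Calculate [p/(1−p)]/[p₀/(1−p₀)] for each pot. Your rounded figures give (0.20/0.80)/(0.60/0.40), or about 0.17.
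4. Take the logarithm of each index, and find the mean and standard error. Treat the ten pots as the replicates, since repeat plates from one pot are not independent.
5. Form a 95% confidence interval as the mean plus or minus 2.26 standard errors, which is the multiplier for nine degrees of freedom. Transform the mean and both limits back to the original scale.
6. Report that index and interval, and mention the patching result in your methods.

If the interval lies below one, you can say that the marked isolate is the weaker root coloniser in this system, by roughly sixfold. Keep the claim to colonisation, because success in forming nodules can differ. You have no need to genotype the sensitive colonies or repeat the work with another marker.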